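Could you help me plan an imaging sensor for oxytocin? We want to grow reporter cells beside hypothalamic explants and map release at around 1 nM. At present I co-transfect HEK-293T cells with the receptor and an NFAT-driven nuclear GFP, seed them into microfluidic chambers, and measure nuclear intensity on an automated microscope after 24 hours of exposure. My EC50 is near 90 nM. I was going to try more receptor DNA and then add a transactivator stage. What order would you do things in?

I would make a stable receptor pool before either step. Your microscope reads a transcriptional reporter, and transient co-transfection can make such sensors appear upwards of a hundred times less sensitive. The suspected cause is cell-to-cell variation in plasmid number, which extra DNA won't remove.

1. Clone the constitutively expressed receptor into a selectable Sleeping Beauty vector. Ideally, put the GFP reporter in a second one with another marker.
2. Transfect with transposase and select for roughly ten days, making sure an untransfected control dies.
3. Image the pool beside your present cells and receptor-free cells, using identical medium and settings. Apply vehicle and 1 pM to 10 µM oxytocin in triplicate for 24 hours.
4. Fit intensity to Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with concentration c and Hill slope h. Check both plateaus and repeat independently.
5. Look for graded responses around 1 nM that exceed the vehicle mean by three standard deviations. Screen clones if the result is borderline, and add the transactivator only if they also fail.

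The size of the improvement isn't established across receptors, so don't simply divide your current EC50 by a hundred.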